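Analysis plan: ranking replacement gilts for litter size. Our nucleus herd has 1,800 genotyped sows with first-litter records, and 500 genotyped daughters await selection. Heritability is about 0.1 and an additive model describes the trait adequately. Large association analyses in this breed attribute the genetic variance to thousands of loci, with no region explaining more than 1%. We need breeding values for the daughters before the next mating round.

We will use GBLUP and select on its estimated breeding values. A tuned random forest would merit comparison if roughly 50 QTL controlled the trait, because trees can concentrate on the few large ones, and a herd this small with heritability this low would then favour it. Here, however, the variance is spread over thousands of loci and no region stands out. Forest accuracy declines under that architecture, whereas GBLUP holds steady and its equal prior variance for markers is a reasonable approximation.

After routine genotype quality control, we will construct G = ZZ′/[2Σp(1−p)], where Z holds allele counts centred by 2p for sows and daughters together. We will fit litter size with farrowing batch as a fixed effect and a random animal effect with covariance Gσ²ₐ, estimating variance components by REML. The daughters will be ranked on their solutions, subject to our normal limits on relatedness.

As a routine check, we will mask the youngest recorded sows and regress their adjusted records on their predictions, expecting a slope near one within sampling error.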